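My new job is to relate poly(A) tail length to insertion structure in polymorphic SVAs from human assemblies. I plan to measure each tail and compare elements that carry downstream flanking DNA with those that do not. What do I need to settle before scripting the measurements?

I need the tail boundaries right. These SVAs can carry transductions of only 9 bp, which a 30 bp minimum would put in the wrong group and my script might count as tail. Tails also carry substitutions, so I will compare short interruptions with the sequence following similar candidate sources' tails, using equally many unrelated tails as controls. Longer segments with several matches stay in, though hits followed by poly(A) or sharing an SVA's target-site duplication pair cannot be origins. I will run the comparison with and without short calls, keeping unresolved cases separate.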